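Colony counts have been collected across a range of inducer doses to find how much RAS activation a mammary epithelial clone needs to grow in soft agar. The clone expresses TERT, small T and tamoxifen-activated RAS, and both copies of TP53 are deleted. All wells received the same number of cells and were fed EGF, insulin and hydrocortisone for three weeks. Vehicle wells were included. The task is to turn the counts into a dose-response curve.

Start with N viable single cells per well. If each has probability f(d) of forming a countable colony at dose d, the expected count is C(d) = N × f(d).

As a simple model, write f(d) = g(d) × s, where g describes the ability to grow in agar and s is the chance of escaping restraint by p53. In p53-intact cells, continuous supplements can push s toward 1, making them resemble cells without p53. That is why a comparison of p53 status may need three initial days without EGF, insulin and hydrocortisone, with RAS induced: the gap lowers s in the controls.

This clone has no TP53, so s already equals 1 at every dose, whatever the medium. Withdrawal could reveal no p53 effect, and the existing counts suit the question.

Therefore, estimate f(d) as C(d) ÷ N. The efficiency attributable to induction is [C(d) − C(0)] ÷ N, where C(0) is the mean vehicle count. Plot this against log dose, show the variation between independent cultures, and read off where the curve rises and whether it levels out.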